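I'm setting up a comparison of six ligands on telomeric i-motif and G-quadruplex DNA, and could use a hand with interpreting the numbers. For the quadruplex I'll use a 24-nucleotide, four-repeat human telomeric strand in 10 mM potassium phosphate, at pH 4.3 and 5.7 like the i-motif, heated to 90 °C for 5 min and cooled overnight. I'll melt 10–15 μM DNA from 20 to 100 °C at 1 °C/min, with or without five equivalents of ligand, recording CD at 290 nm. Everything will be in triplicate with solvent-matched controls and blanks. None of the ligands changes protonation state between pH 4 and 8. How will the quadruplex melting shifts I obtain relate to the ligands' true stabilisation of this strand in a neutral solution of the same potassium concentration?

A melting shift will carry over between pH values if the ligand and the DNA are in essentially the same states under both conditions. Your ligands keep their charge, and the potassium concentration is matched, so the remaining question is whether acid changes the quadruplex fold.

There is little reason for it to do so over this range. Unlike the i-motif, which needs protonated cytosines, the quadruplex is held together by neutral guanine quartets coordinated to potassium. Guanine N7 has a pKa of roughly 2 to 3 and is hydrogen bonded within the quartet, while the backbone remains fully charged. The TTA loops contain no cytosine. Their adenines, with a pKa of roughly 3.5 to 4, may be partly protonated at pH 4.3, which could nudge the melting temperature, but this is negligible at 5.7. You should therefore have essentially the same, mainly hybrid, potassium folds as at neutral pH, and CD at 290 nm will follow their melting. Each shift is also measured against ligand-free DNA in the same buffer, which removes most of any small baseline change.

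Your shifts should be good estimates of the stabilisation at neutral pH for the same potassium, DNA and ligand concentrations. Expect similar magnitudes and the same ranking, apart from near ties, with the pH 5.7 values being the closest match.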